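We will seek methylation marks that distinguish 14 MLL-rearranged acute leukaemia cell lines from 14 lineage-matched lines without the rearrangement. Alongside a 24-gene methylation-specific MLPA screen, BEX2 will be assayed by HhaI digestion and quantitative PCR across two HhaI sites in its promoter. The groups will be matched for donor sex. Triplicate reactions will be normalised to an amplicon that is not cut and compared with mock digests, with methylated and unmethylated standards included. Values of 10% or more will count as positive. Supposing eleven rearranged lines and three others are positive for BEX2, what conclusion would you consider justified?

Let's put up the counts: 11 of 14 against 3 of 14, or 79% against 21%, giving a two-sided Fisher's p of about 0.007. We singled out BEX2 beforehand, so we can test it separately, although it wouldn't survive correction as one of 25 exploratory candidates.

Could two HhaI sites misrepresent the promoter? A molecule survives only if both are methylated, so we could miss patchy methylation. But neighbouring CpGs in an island usually track together, and scattered misclassification would tend to blur a difference. Even a difference confined to these sites would still be a distinguishing mark. Our standards and mock digests also check for incomplete cutting.

Next, BEX2 is X-linked, so an inactive X could push a female line over 10%. That may explain individual positives, but we matched for sex, and creating an eight-line gap would take a very lopsided retention of the inactive X. That is unlikely, and we can check by listing results by sex.

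So we can conclude that methylation at these BEX2 promoter sites is associated with MLL rearrangement in this panel, as an imperfect discriminator. We haven't shown that the fusion causes it, that the gene is silenced, or that it holds in patient samples.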